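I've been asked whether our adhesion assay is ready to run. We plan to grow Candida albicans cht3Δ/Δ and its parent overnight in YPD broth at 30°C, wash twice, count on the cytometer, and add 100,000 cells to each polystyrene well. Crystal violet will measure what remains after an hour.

My dose rests on counting objects and calling them cells. Where units stick together, each object brings more material than assumed. Purified gene delivery vectors can likewise look oversized by light scattering because they cluster, probably through surface sugars.

This chitinase mutant stays in chains in YPD, even at stationary phase. I would overload its wells and might mistake the extra stain for stronger adhesion.

So the plan needs changing. The defect depends on growth conditions, and hasn't been evident on Winge agar at 30°C. I'll grow both strains on it for 24 hours, restreak for 14 hours, and collect directly into PBS, with no broth step. Before counting, I'll inspect a few hundred particles per strain, expecting mostly single cells and budding pairs.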